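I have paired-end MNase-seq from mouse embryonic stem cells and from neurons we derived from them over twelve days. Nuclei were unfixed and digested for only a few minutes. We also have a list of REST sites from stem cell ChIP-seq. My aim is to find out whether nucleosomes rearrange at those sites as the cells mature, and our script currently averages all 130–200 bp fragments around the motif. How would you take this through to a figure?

Change the size filter first. Occupied REST sites can yield central fragments of about 122–137 bp, sometimes longer, so your script could display departing REST as a departing nucleosome.

1. Build the flanking profile from 162–188 bp fragments, since mild digestion leaves linker on many nucleosomes. Give 122–137 bp its own track. Leave out 138–161 bp, even though this sacrifices the canonical 147 bp reads.
2. In the stem cells, plot fragment length against midpoint distance from the motif. Put the long window's minimum above where the central cluster fades. Labs disagree about this cluster, so verify it in your material.
3. Use the same limits for comparably digested neurons. Count midpoints in 10 bp bins, smooth over three bins and divide by the regional mean, which compares positioning only.
4. Look for a short-fragment peak between long-fragment arrays. Cluster sites by stem cell central signal, and display those same groups at both stages.

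Before naming the central particle or claiming REST has gone, obtain H3 ChIP after light and heavier digestion, plus REST ChIP at each stage. Arrays alone cannot establish binding.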